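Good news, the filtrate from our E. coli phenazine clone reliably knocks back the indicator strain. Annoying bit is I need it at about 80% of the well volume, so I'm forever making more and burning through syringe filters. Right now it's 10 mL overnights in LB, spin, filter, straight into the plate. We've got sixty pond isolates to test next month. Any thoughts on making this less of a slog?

Make one big batch and freeze it, after checking that the activity survives. This week, compare fresh filtrate with aliquots kept at 4 °C and at -80 °C in a short dilution series. That matters because PCA and pyocyanin store well, whereas the methylated intermediate 5MPCA doesn't.

Sixty isolates in triplicate at 160 µL per well need only about 30 mL at one dose, or 60 mL for a twofold series, so 250 mL covers repeats. Grow it as 50 to 100 mL cultures in flasks five times that volume, and check potency before pooling, since aeration changes yield. Spin hard, around 10,000 g for 15 minutes, and use one 0.22 µm PES bottle-top filter. The harder spin should stop most clogging. Freeze one plate's worth per tube, away from light, and prepare empty-vector filtrate alongside. If it doesn't keep, make one flask per assay day and test all sixty together.

To get below 80%, if yours is a red 5MPCA producer, grow it at 30 °C and add 5 mM dithiothreitol just before use, since reduction increases activity. Results vary between labs, so titrate with and without it, treat controls identically and check that your isolates tolerate it alone. Plasmid selection also keeps yield up, but use it only for isolates that tolerate the antibiotic carryover. For any clone, you can try a longer growth, or freeze-dry and redissolve in a fifth of the volume, treating the control identically because salts concentrate too. Otherwise, supply the remaining 20% as concentrated medium so that starvation doesn't look like inhibition.

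You could also skip filtering for the first pass by spotting isolates beside the live clone on agar, then retesting the interesting ones in wells.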